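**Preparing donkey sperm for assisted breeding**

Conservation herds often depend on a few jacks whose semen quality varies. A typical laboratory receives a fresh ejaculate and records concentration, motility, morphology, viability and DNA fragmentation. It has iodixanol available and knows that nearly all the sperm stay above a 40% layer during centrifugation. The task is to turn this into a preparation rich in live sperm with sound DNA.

A layer that retains nearly every sperm cannot select among them. In horses, 40% iodixanol holds up dead and fragmented cells as well as good ones. Selection happens near 30% (1.163 g/ml), where intact sperm tend to float and damaged sperm sink.

The horse procedure therefore stacks 2 ml each of 40% iodixanol, extended semen adjusted to 30%, and 20% iodixanol. After 20 minutes at 1,000 × g and room temperature, the malformed surface band is discarded and the 20%/30% interface is kept.

Donkey semen needs its own calibration. Centrifuge aliquots over single layers from 20% to 60%, and adopt as the cushion the lowest concentration at which sperm passage plateaus. Next, test lighter layers to locate both edges of the healthy population. Load at its denser edge, which is the critical one, and overlay with a solution at its lighter edge.

Accept the gradient only after repeating the initial measurements on every band and finding damage concentrated lowest. Even in horses, evidence is sparse and effects on pregnancy are unknown.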